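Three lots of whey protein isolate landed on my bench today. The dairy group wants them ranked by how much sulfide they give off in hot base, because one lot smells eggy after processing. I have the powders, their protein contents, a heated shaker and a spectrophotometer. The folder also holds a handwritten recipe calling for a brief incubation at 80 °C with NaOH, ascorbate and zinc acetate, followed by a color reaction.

My first change is to cross out the ascorbate. Base frees the sulfide without any reductant, and ascorbate in NaOH at 80 °C would cost me much of my signal, for reasons still unsettled. I also want a longer incubation, and trisodium phosphate because it scatters less than NaOH.

Each tube gets 0.5 mg protein in 50 µL, 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Zinc must precede heating, or I lose roughly four fifths. I'll shake them capped at 95 °C for 45 minutes, checking with a time course that whey has leveled off.

Then I'll spin at 8,000 g for 2.5 minutes and wash three times with phosphate-buffered saline. Pellets get 200 µL water and 50 µL of 70 mM N,N-dimethyl-p-phenylenediamine with 40 mM ferric chloride in 4 M HCl. After 30 minutes I'll read 663 nm against processed blanks and standards, checking recovery with an albumin spike.

I'll rank by nanomoles per milligram and call it alkali-labile sulfur, since disulfides contribute too.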